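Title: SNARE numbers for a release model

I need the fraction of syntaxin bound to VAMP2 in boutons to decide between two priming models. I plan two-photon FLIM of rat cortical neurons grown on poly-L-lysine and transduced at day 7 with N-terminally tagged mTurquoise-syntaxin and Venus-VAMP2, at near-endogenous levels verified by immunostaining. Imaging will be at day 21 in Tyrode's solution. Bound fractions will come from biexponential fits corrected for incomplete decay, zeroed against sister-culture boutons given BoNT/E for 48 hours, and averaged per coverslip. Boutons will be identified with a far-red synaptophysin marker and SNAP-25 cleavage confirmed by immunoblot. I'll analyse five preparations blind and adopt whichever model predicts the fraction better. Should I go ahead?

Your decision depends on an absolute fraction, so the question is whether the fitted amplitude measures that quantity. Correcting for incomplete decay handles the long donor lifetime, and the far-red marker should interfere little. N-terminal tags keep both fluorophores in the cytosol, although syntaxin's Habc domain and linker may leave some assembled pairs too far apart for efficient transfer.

That could compress the scale, but the zero is subtracted from every value. Does a bouton without intact SNAP-25 really contain no syntaxin bound to VAMP2? BoNT/E leaves both labelled proteins whole. It stops fusion, so post-fusion complexes should clear over 48 hours, but FRET needs only proximity. Vesicles still sit beside syntaxin at active zones, where the two could form binary or partly zippered complexes that N-terminal tags would report.

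Subtracting that signal would remove genuine binding, possibly the very pre-fusion pool your models concern, and favour whichever predicts less. A perfect cleavage immunoblot would not reveal this, nor would blinding or replication.

I would go ahead only after replacing the zero. Use donor-only boutons as the baseline, with a non-interacting membrane pair at matched expression to check crowding, and treat BoNT/E as an experimental condition. When comparing models, remember that untagged partners and poorly transferring pairs still go uncounted.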